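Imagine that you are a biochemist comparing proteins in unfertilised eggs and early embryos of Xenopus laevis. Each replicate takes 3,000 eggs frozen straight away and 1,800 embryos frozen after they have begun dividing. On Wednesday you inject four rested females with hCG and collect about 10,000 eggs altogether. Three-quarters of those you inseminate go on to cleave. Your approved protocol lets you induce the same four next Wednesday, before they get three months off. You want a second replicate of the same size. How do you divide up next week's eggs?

You have two things to forecast, the number of eggs and the fraction that will divide. Intuition says the number will fall, since oocytes take weeks to grow. But the ovary has oocytes at every stage, and a week later these frogs should lay about as many again. It is the fraction you should be wary of.

So start with your notebook. For each female, you want her egg count and the proportion that cleaved in a sample of about 200. Carry the counts forward unchanged. That gives you 10,000 eggs, and your 3,000 for the freezer look safe.

Next, multiply the cleavage proportion by 0.65. Three-quarters becomes just under a half. Now divide the embryos you want by that figure: 1,800 divided by the product of 0.65 and 0.75 is about 3,700 eggs. Last week 2,400 were enough, but the same number now might give you fewer than 1,200 embryos. Put out half as many dishes again. Then check your total. You need 6,700 eggs, so four frogs will do. Had you been using every egg already, you would need more frogs, with the same number of dishes for each.

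On the day, keep the four clutches apart, because individuals vary enormously and one may fail outright. Score the first divisions early, and fertilise spare eggs if you are short.

How far should you trust 0.65? Less than you trust the egg count. The evidence for the drop is limited, the real loss may be nearer a fifth, and your high starting rate makes it an extrapolation. So over several cycles, divide your mean second-week cleavage by your mean first-week cleavage and use that. Run rested females with the same sperm on the same day, to tell a tired sperm preparation from an effect of re-induction.

Finally, remember that the second ovulation adds stress. That is why you need the approval and the long rest, and nothing here justifies inducing every week.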